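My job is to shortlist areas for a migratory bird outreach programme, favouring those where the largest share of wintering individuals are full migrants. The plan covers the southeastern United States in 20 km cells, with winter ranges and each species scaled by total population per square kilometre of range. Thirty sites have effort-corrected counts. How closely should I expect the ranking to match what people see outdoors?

I notice that one number, averaged over an enormous area, will set a contributor's influence everywhere it occurs. That is a trade. I might remove some bias, if commonness goes with the property I'm measuring, but I take on all the error in that number. Where the bias is small, I lose.

Here a migrant that crowds into a few marshes would be treated as plentiful throughout its range. Such misplaced dominance is probably why this scaling can leave mapped winter migrant proportions almost unrelated to counts. I should expect an unreliable ranking, which could send the programme to ordinary places and pass over good ones.

Giving every species present the same weight usually follows the ground counts as well or better, even though those count individuals. So I'll divide full migrant species by all species in each cell, keeping nomads and altitudinal migrants as separate categories. At the thirty sites I'll test whether log abundance differs by migratory category, then regress both maps on the observed shares. Unless R² and slope support the scaling, the shortlist will come from the plain species proportions.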